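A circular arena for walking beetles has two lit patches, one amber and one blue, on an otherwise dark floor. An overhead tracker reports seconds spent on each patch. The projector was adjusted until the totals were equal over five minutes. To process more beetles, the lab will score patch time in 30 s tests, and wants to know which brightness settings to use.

Patch time is roughly arrivals multiplied by mean stay. If one colour holds beetles longer, equalising five-minute totals dims it until it draws fewer arrivals. Early occupancy mostly reflects arrivals, so a 30 s test should then favour the other colour.

Recalibrate using 30 s trials at several brightness ratios. From the patch times, compute (tA − tB)/(tA + tB), fit it against log ratio, and confirm the zero point with fresh beetles. Separately count first arrivals and plot occupancy every second. Curves that separate and then cross reveal cancelling biases.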